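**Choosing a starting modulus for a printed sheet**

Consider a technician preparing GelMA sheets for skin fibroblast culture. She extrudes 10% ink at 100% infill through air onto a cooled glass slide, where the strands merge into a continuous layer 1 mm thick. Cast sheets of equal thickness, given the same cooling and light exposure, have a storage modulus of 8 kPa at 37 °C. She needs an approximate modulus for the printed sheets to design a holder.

A casting is a useful guide when printing leaves the material much the same. That assumption can fail badly when GelMA is deposited inside a sacrificial gelatin microparticle bath. Particles probably become mixed into the strands and later melt out, and the finished gel can be more than tenfold softer even at full infill.

These sheets, however, were laid down in air. No bath was present to dilute the ink or leave particles inside it. The strands have fused, and thickness, cooling and curing all match the castings.

The technician should therefore take the ordinary course and design around a storage modulus of about 8 kPa, noting that it comes from cast samples. Applying a reduction meant for bath printing would have no physical basis here.

If the holder has tight tolerances, she can confirm the value by punching discs from both kinds of sheet and testing them at the same temperature, strain and frequency. Otherwise, a routine inspection for bubbles and gaps is enough for the design to proceed.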